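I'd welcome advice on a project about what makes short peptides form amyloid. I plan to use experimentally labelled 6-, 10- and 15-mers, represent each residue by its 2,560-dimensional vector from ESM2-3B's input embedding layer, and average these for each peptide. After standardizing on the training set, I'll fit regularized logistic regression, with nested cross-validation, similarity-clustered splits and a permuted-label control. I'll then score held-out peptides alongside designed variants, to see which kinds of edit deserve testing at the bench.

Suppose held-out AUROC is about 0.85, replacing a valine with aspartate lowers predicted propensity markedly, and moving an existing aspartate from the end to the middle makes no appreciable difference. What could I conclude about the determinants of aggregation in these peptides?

The tempting reading is that composition governs aggregation while the position of a charge matters little. If bench work contradicted this despite clean controls, the place to look would be the representation. ESM2's input embedding layer is a lookup table that gives each amino acid the same vector wherever it occurs. Position and context enter later, in the attention layers. Averaging the input vectors therefore encodes only amino acid composition, with at most 19 independent dimensions for the standard residues, despite the 2,560 columns.

Moving an aspartate leaves that average unchanged, so the two scores must match apart from rounding. This is certain, and clustered splits, nested validation and permuted labels cannot expose it, because composition can be truly predictive. Real peptides may behave quite differently, since a central aspartate can disrupt a β-sheet core that tolerates a terminal one.

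The valine substitution does change composition, and its direction is chemically sensible. However, the model predicts the same change in log-odds for any valine in any peptide of that length. A smaller concern is that the length classes may differ in both composition and positive rate, inflating the pooled AUROC, which scoring within each length would reveal.

The supportable conclusion is that composition predicts these labels with an AUROC of about 0.85, with valine favoured over aspartate. Nothing follows about position or order. A model using 20 residue frequencies should perform about equally well. Studying order requires contextual embeddings from later layers or position-specific features, and the aspartate relocations and scrambled sequences should stay on the bench list.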